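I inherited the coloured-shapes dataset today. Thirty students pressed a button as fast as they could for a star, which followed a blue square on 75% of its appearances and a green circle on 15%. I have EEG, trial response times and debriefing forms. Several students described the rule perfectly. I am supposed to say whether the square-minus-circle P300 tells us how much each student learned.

Someone could know the rule, seldom act on it, and score near zero. I need two within-person comparisons in the aware students. First I'll recompute square minus circle on trials whose response times agree within 5, 10 and 15 ms. Then I'll subtract the slowest third of square trials from the fastest third. If the first difference disappears and the second resembles the original, I'll read the P300 as cue use and take knowledge from the debriefing. Labs disagree about this pattern, so I must test it here.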